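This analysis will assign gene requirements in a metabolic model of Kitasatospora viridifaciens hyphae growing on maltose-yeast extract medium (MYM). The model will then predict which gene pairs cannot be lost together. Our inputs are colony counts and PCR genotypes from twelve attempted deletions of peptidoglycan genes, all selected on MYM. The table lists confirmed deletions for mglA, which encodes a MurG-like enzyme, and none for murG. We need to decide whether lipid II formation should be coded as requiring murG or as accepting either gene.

We will leave murG unclassified until it has been selected on high-sucrose L-phase medium (LPMA). MYM can fail to yield a mutant that later grows normally on it, so the present table could hide the murG and mglA pair from our predictions.

LPMA will contain 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, with 25 mM magnesium chloride and 5% horse serum added after autoclaving. Selection, restreaking and backbone screening will all use LPMA at 30°C, covering the second crossover. Parallel MYM selections, with mglA as the delivery control, will check the medium effect, which has only qualitative support from one gene.

Isolates will count as deletions only if sensitive PCR finds no intact copy. They will then move promptly to MYM for a seven-day comparison with the parent.

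If independent mutants form hyphae there, the reaction will accept either gene, and double loss will be predicted lethal. Failure on both media will be recorded as unresolved. Recovery and growth will occupy separate columns.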